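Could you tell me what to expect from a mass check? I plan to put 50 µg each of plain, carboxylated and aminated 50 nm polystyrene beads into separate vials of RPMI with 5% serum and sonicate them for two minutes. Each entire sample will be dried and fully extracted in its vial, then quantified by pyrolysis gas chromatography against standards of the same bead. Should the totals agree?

You are putting different materials through an identical treatment, and that can make one look worse simply because it tolerates the treatment less well. Indeed, sonication can clump aminated beads in this medium while the other kinds stay dispersed. Vortexed, they are mostly single to begin with, despite being nearly neutral, so the medium alone isn't responsible.

To mislead you, however, clumping must affect the readout, as it can when cells take up particles. You are extracting everything in the vial, and a cluster contains just as much polymer as its beads did separately. Your aminated sample may well aggregate without changing the answer. Expect about 50 µg for each, within analytical error, and keep your preparation as it is.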